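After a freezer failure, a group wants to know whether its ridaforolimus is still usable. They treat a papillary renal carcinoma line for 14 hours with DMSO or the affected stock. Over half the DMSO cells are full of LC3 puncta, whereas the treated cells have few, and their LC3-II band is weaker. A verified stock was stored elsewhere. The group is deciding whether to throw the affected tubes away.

Calling this stock dead could waste working drug. At balance, formation equals the clearance constant times LC3-II, so LC3-II equals formation divided by that constant. In cells with high basal flux, mTOR inhibition can raise the denominator more, shrinking the signal.

Establish the direction with the verified stock under identical conditions before setting limits. If it also lowers LC3, test both stocks with and without chloroquine, which should abolish a fall caused by clearance. Keep the tubes if they match the reference, chloroquine prevents the fall, and drug alone removes phospho-S6.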